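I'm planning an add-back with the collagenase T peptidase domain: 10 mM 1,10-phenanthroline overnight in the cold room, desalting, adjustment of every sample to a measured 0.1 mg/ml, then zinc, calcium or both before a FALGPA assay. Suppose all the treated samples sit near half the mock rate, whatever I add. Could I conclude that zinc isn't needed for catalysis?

Protein lost on the column wouldn't explain it, since you're matching concentrations afterwards. The weak link is reading a failed rescue as evidence about the thing supplied. Replacement only tests a requirement if the removal has left the protein capable of responding.

Your phenanthroline step may not. With this domain, it can produce just the pattern you describe, perhaps by deforming the zinc site as it binds there, though that is untested. You would be dismissing zinc on the strength of damaged enzyme. Nor does the surviving half show zinc-free catalysis, since some molecules may shield their metal from the chelator.

So no, and a different chelator may give you a different answer. Reports conflict, so check by running 10 mM EDTA overnight at 4 °C next to your phenanthroline and mock tubes. Desalt, then give each 10 µM ZnCl₂, 10 mM CaCl₂, both or nothing, using mock with both as your reference. The EDTA sample should also retain some activity, but should climb about fourfold when it receives the two metals together.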